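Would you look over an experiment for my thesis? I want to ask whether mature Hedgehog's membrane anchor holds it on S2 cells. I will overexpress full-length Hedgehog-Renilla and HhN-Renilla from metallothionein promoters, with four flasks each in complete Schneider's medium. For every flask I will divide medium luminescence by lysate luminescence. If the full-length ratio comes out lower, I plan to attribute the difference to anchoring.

Your full-length readings will come from two forms of the protein. The precursor glows in the lysate, and only after it cleaves itself, using cholesterol, does the product appear in the medium. Ordinary medium limits that cleavage, so your ratio could be low without showing retention.

The main fix is to add cholesterol concentrate, which increases cleavage and secretion of this fusion without increasing HhN secretion. Grow all eight flasks for five days with 4 µL of 250× stock per mL, then induce for 36 hours in fresh medium with that same dose and 100 µM copper sulfate.

Blot the full-length lysates and find f = processed/(processed + precursor), taking the band near 56 kDa as processed. Divide your ratio by f, assuming equal luminescence of the forms. HhN cannot represent free secretion, because it collects in the endoplasmic reticulum and Golgi.

Since you are asking about mechanism, add carrier-only and untreated controls. If carrier raises release, do not assign the whole gain to cleavage. If it does not, report extra cleavage as the likely explanation.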